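What does a blank result rule out? In mouse hunger neurons, an engineered Gs-coupled receptor can drive days of feeding without detectably raising c-fos, the customary activation marker. Nobody knows why, but staining for another marker, phosphorylated CREB, shows that the receptor works.

Likewise, some enzymes that activate amino acids appear dead in an isotope-exchange assay, probably because it needs their reaction to run backwards. An assay needing only the forward reaction detects them. These cases share no known mechanism, but in both, real activity lacks the particular consequence being watched.

Users of our cytometers should bear this in mind for requests like the following.

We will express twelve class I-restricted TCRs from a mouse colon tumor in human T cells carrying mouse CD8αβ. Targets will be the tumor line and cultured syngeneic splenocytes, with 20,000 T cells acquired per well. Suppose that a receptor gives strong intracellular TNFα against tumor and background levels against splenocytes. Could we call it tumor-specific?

TNFα occupies the position of c-fos or isotope exchange here, as one possible consequence of activity. Its success against tumor doesn't establish its sensitivity on normal cells, which probably display less antigen. You could conclude only that splenocytes elicit no detectable TNFα, and the stronger claim might pass a self-reactive receptor.

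Such receptors can show clear CD107a degranulation on splenocytes despite near-background TNFα, so we ask you to measure both. Include anti-human CD107a from the outset, add brefeldin A and monensin at one hour, and harvest at five. Titrate a known peptide with its matching TCR to establish each detection limit. Reproducible CD107a alone counts as self-reactivity. If both markers are negative and controls work, report provisional tumor specificity, with other tissues untested.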